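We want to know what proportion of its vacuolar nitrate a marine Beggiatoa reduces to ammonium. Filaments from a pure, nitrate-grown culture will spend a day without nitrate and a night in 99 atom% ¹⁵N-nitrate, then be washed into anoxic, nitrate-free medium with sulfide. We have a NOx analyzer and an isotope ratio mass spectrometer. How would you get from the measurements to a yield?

People usually worry about other bacteria clinging to the filaments, but a pure culture removes that problem. More relevant is that you are topping up a compartment with a history. A tracer entering an occupied space becomes part of a mixture, whose enrichment can't be read off the bottle.

Your vacuoles may retain nitrate from the growth medium. If so, setting ¹⁵N-ammonium against total nitrate loss will understate the yield and suggest a second pathway. Similar loading can leave a diatom's store roughly half unlabeled, though I can't predict the figure for Beggiatoa.

Build the calculation on the enrichment inside the filaments. Harvest three or more washed portions as incubation begins, and freeze and thaw them repeatedly. Measure total nitrate in each extract. For ¹⁵N-nitrate, remove existing nitrite, reduce with cadmium, convert to N₂ with sulfamic acid, and use the mass spectrometer. Call labeled over total nitrate f. Your yield is the rise in excess ¹⁵N-ammonium divided by (f × the fall in total stored nitrate).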